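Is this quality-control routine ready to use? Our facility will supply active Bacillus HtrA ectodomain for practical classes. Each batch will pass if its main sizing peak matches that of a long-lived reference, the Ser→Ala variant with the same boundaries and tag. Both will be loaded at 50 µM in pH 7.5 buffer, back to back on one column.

Best answer: Column drift is what most people would query, but consecutive runs take care of it. Look instead at how you define a good batch: by resemblance to something altered to keep well. Whatever buys that stability may change the very trait you compare, and then sound material looks defective.

Your reference lacks the catalytic serine, a change that can leave an otherwise monomeric HtrA mostly in hexamers. There is only one established example, so treat this as a possibility to test. If it applies, healthy batches will elute late and be thrown out as dissociated or degraded.

Before adopting the routine, establish the resting profile from wild type itself. Refolding the reference to shed peptides is no shortcut, because the cause is unsettled and the mutation remains. Purify fresh active enzyme, which is workable for the Gram-positive ectodomains tested, and confirm a full-length band and β-casein cleavage at 10 µM each and 37°C. Make its substrate-free elution position your specification, accepting a monomer without expecting a trimer. Keep the mutant as a reference only if it matches.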